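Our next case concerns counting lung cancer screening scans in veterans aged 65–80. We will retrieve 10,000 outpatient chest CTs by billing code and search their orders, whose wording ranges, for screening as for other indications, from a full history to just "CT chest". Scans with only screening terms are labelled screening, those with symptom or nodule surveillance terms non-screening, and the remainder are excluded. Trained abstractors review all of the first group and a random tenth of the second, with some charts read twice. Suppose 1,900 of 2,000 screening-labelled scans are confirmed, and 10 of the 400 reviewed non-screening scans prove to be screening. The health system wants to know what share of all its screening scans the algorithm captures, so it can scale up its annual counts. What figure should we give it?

We notice that 400 reviewed scans represent 4,000 labelled non-screening, which leaves 4,000 excluded and never reviewed. Does dropping them flatter the positive predictive value? It does not, because calling them non-screening would leave it at 1,900 of 2,000, or 95%. The health system, however, is asking for sensitivity. Scaling our 10 misses up to 100 gives 1,900 of 2,000 again, but only among classifiable scans. Screening orders can read just "CT chest", so some screening scans will be in the excluded group, and the algorithm misses every one.

If a tenth of that group were screening, we would capture 1,900 of 2,400, or 79%; if a quarter were, 63%. Our data allow anything from roughly 32% to 95%, so we cannot yet give a figure, and using 95% would undercount screening. We should review a random sample of the excluded scans, perhaps 400, and add their estimated screening total to the denominator. The system can then multiply its annual flagged count by 0.95 and divide by that corrected sensitivity.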